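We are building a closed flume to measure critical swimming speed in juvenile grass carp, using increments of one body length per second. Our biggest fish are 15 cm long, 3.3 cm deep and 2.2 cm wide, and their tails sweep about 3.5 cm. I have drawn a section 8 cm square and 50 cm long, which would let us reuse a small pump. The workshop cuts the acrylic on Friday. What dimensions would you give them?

Ask for 17 cm square internally, with at least 60 cm between screens.

Width is the main change. Your largest carp presents A = π × 3.3 × 2.2/4 = 5.7 cm², about 9% of the section you drew. Despite meeting the familiar 10% guideline, it could give speeds nearly a quarter too low. Water speeds up unevenly around the fish, and carp curb their strokes even with twice their tail sweep available. Expect the solid-blocking correction to close only about a fifth of that gap.

Set the side to √(A/b), rounding up. Blockage b = 0.02 gives 17 cm. If a bigger pump is unaffordable, b = 0.05 gives 11 cm, although evidence for that intermediate size is lacking. Validate it against a section near 2%, with carp of matching size, individual flume calibrations, and the same steps and fatigue endpoint.

The 60 cm provides four body lengths for bursts and recovery. Finally, fit a clear lid for filming, and watch for repeated surges or tail beats that get faster without getting broader.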